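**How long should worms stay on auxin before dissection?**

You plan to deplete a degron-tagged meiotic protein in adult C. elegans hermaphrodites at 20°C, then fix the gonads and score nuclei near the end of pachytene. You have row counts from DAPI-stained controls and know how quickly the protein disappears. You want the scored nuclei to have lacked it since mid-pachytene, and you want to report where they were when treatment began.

Expect the journey to take about 1.5 times as long as the familiar one row per hour predicts. Nuclei cross fewer rows per hour as prophase advances, so that rule leaves a mid-to-late pachytene exposure about a third too short.

1. **Count from the right landmark.** Number rows backward from the end of pachytene, where they narrow to two nuclei. Nuclei average about 0.8 rows per hour starting 20 rows back and 0.57 starting 12 rows back. Use 0.68 across mid-to-late pachytene. The faster rate of 1.2 belongs to nuclei leaving the transition zone, counted from the distal tip.

2. **Check the pace if you can.** These regional rates have not been established on auxin. Under your conditions, photoconvert rows 19–21 before the end of pachytene at 405 nm in at least five Dendra2::H2B gonads. Recount from that end after 10 hours. If the bands advance about eight rows, keep the rates above. Otherwise, use your own and measure late pachytene too.

3. **Calculate the first exposure to try.** Use hours = rows ÷ rate, then add the depletion lag. Travel from 19 rows back to 4 rows back takes 15 ÷ 0.68, or about 22 hours. A two-hour lag would make the exposure 24 hours.

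4. **Bracket if you lack Dendra2.** In this example, you could try 18, 24 and 30 hours and keep the shortest exposure that gives the full effect.

5. **Work out the starting position.** Use rows = rate × hours, and add the result to the scored row's distance from the end.

6. **Report that position.** Pachytene grows from about 20 rows at L4 to over 40 a day later and over 60 after two days. After a long exposure, your choice of length can shift a fractional position by about 20 percentage points. Calculate the fraction with age-matched lengths at both treatment onset and dissection, and give both values.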